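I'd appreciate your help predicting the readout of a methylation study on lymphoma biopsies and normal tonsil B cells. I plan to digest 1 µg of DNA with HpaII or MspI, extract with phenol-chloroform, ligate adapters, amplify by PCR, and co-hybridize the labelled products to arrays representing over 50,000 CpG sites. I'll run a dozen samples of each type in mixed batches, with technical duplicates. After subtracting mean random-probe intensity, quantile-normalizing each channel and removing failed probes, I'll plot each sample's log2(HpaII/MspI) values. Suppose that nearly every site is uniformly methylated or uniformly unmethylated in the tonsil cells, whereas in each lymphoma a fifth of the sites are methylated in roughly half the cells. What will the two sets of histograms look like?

You would expect two peaks in each tonsil sample, with methylated sites at low ratios, unmethylated sites at high ratios and a sparse valley between. In the lymphomas, about a fifth of the sites should move into that valley. Halving the HpaII template ideally puts a site about one log2 unit below its unmethylated value, so these sites need not centre on zero.

Array noise, incomplete digestion and uneven amplification can also produce middling ratios. To mimic your difference, though, they would have to affect thousands of sites selectively in the lymphomas. Both groups share the chemistry, probes and batches, failed probes are removed, and duplicates will expose an erratic digest. The tonsil valley itself shows how much intermediate signal the method generates. Quantile normalization across samples may soften the contrast, so treat the heights as approximate.

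The expected difference should hold. Tonsil histograms will be clearly bimodal, while lymphoma histograms will have smaller outer peaks and a fuller middle, appearing as a shoulder or broad third hump.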